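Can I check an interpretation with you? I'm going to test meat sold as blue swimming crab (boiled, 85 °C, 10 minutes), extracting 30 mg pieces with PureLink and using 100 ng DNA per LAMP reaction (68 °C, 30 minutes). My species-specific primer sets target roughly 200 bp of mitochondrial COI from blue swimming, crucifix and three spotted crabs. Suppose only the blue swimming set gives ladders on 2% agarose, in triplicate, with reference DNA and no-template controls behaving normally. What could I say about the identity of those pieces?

Your target first has to survive cooking, so I would ask whether fragmentation could hide a species. Ten minutes at 85 °C causes some DNA damage, but it would have to break nearly every copy within a stretch of only 200 bp. Muscle is rich in mitochondria, and even after losses to the cooking water and column, 100 ng should contain very roughly a hundred thousand to millions of COI copies, far more than LAMP needs. Your blue swimming crab positive also shows that DNA of that length survived and that the extract permits amplification. There is no good reason for cooking to destroy the other two targets selectively.

Next, could the amplified DNA have come from somewhere other than the piece itself? Shared cooking liquid can carry DNA onto other meat, and an endpoint ladder looks much the same from a trace as from abundant template. However, a crucifix or three spotted crab piece would still amplify with its own primers. To mislead you, the piece would have to belong to a species outside your panel and also carry blue swimming crab material. That is a real consideration for pastes or formed products, but much less likely for recognisable crab muscle, particularly if you sample the interior.

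Provided your reference DNAs show that each set amplifies its own species and not the other two, you can reasonably identify the tested pieces as blue swimming crab, consistent with the label. I would report that blue swimming crab mitochondrial DNA was detected, and that crucifix and three spotted crab DNA were not detected at the assays' sensitivity. That conclusion applies to the 30 mg pieces you sampled and does not establish the purity of the whole pack, but the cooking gives you no reason to distrust it.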